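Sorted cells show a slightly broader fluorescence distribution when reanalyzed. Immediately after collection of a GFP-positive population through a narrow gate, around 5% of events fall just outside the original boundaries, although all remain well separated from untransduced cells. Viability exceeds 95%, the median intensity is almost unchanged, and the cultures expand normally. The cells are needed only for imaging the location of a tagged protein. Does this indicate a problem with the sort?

No, this is what a good sort looks like. Each fluorescence measurement carries some noise, so a cell that was just inside a narrow gate on the first pass can easily read just outside it on the second. That explains both the slight broadening and the 5% beyond the boundaries. Contamination would typically appear as a separate population overlapping the untransduced cells, and the stable median, high viability and normal growth give no reason to suspect damage.

There is no need to sort again. If you need a purity figure, report the percentage that is GFP-positive against a threshold set on untransduced cells, which by your description is essentially 100%.

Go ahead with the imaging, and freeze a few vials at an early passage in case expression declines later. Expect the distribution to widen further in culture, since expression varies with cell size, cell cycle and integration site. Only if a substantial negative population appears would it be worth thawing an early vial or repeating the sort.

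At the microscope, use untransduced cells at the same settings to judge autofluorescence, and favor the dimmer cells that still give a clear signal, because excess tagged protein can aggregate or spill into other compartments. Seeing the same localization in dim and bright cells is a useful sign that expression level is not driving the pattern.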